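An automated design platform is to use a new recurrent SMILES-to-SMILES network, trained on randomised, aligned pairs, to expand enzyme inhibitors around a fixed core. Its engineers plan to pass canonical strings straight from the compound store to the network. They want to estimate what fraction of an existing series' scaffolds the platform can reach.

Passing canonical strings is conventional, but can understate reach. Assuming independent draws, a scaffold of probability p appears within N samples with probability 1 − (1 − p)^N, and p depends on both input spelling and decoder prefix. For ANNalog on shared-core orexin-2 antagonists, core-first spelling raises recall roughly two- to fourfold, and forcing the core adds more.

So shuffle atoms until the core leads, force those tokens and sample 5,000 outputs. Since this network differs, compare that with canonical, randomised core-late and unforced core-first runs on a few dozen inhibitors at equal budget, and adopt the best for recall and core retention.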